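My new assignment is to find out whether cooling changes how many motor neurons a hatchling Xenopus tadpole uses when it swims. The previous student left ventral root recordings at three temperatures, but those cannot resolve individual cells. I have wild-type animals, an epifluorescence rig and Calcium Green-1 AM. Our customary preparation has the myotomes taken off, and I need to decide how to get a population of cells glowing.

I should keep those myotomes. In larval zebrafish, dye on intact muscle labels most local motor neurons and little else, probably through their axons. Our dissection could destroy that route and let interneurons load.

I'll remove just the trunk skin bilaterally under anesthesia, apply 50 µg/mL dye in saline for one whole hour in the dark, and wash. Stopping early risks faint somata.

Even the zebrafish evidence is slim, and yolky tadpole muscle may obscure my view. I'll check visibility and compare labeling with an independent motor neuron marker before counting anything.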